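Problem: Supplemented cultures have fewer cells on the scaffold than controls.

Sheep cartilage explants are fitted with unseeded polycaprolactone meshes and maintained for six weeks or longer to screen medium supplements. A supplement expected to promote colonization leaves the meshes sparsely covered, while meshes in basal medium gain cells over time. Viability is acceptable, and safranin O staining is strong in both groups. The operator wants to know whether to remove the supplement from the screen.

Possible cause: The controls may be losing their articular surface. Loosened matrix seems to free chondrocytes that spread onto the mesh, so a supplement that protects cartilage can lower the count. Safranin O can remain strong while the surface peels away.

Action: Keep the supplement until you have read surface and mesh together. On coded vertical sections, rate the full surface as 0 (smooth), 1 (thin outer lamina splendens missing), 2 (moderate superficial erosion) or 3 (surface entirely missing). Use freshly fixed explants to gauge cutting damage. Count mesh cells on those same sections, and plot both measures per explant by medium and time. Compare counts across all explants and among those of similar grade and culture age.

Interpretation: Crowded meshes in eroded controls suggest release. Sparse meshes in smooth explants suggest protection, and the supplement could still be an attractant. If the groups share almost no grades, attraction remains unresolved.

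Limits: Experience differs among laboratories, and comparing by grade has not been validated. Confirm the trend in tissue from several sheep.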